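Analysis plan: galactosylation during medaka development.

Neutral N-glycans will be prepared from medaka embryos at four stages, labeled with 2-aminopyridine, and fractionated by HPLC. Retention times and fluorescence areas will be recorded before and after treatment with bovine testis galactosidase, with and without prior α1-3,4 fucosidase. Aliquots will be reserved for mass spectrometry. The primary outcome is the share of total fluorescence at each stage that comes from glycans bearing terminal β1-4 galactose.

Failure to shift will not count as absence. In zebrafish eggs, a β1-4 galactose attached to Lewis x galactose resists the bovine enzyme and blocks the fucosidase, and ordinary standards cannot reveal this failure. Applying that observation to medaka is a precaution, which we will check as follows.

1. LC-MS will identify peaks with more hexoses than three mannoses and one galactose per antenna, allowing for extra mannose or altered branching.
2. Linkage will be assigned with a β1-4-specific galactosidase, tested on a known galactose-capped glycan and run beside inactive-enzyme controls.
3. Resistant peaks will receive fucosidase and then galactosidase. Successive losses of 146 and 162 Da will indicate uncapped antennae.
4. Survivors and partial products will undergo MS/MS for Hex2HexNAc1dHex1 fragments. Candidates will be confirmed by cap-validated galactosidase, fucosidase, and galactosidase in turn, or by authentic standards or methylation analysis and NMR.

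Positive calls will require linkage evidence, and negative calls will require exclusion by composition, structure, or digests validated on capped and fucosylated antennae. Remaining fluorescence will be reported separately as "resistant, unresolved."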